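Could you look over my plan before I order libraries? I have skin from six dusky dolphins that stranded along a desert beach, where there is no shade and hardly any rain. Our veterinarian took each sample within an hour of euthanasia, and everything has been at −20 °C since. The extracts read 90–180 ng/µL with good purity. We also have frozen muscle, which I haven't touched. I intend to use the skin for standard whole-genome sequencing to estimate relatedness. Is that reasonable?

A concentration reading arises from all the DNA released by the tissue, whether the molecules are long or short. Their length depends largely on what happened between death and preservation. When a dolphin lies out until it mummifies, its skin can still give high readings even though the DNA is in pieces, probably through weathering. That is when it pays to extract extra portions of frozen deep muscle.

Your samples were taken within an hour of death, so the desert never had that chance to act on them. Skin is the right choice, and you can go ahead.

Put an aliquot of each extract through automated electrophoresis, as you would before any genome submission. Experience with different tissues is not uniform across labs, and your own traces will confirm that these are suitable. Check the integrity score, total DNA, and purity against the facility's respective limits, then order the standard libraries. If any animal falls short on quantity, set up another overnight skin digest. The muscle can stay in the freezer as a reserve.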